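The PCR primers HepF300 and HepR900 are meant to find the parasite Hepatozoon in reptile blood. If the animal also carries a relative such as Schellackia, they preferentially copy that instead. The sequence trace comes back clean, and Hepatozoon goes unrecorded.

Plant geneticists meet something similar when cloning transcripts. A gene with a duplicated first exon can yield two messages that amplify unequally, probably because their untranslated leaders differ. The minor one can then dominate every replicate. In both cases, what comes out reflects ease of copying as well as what went in.

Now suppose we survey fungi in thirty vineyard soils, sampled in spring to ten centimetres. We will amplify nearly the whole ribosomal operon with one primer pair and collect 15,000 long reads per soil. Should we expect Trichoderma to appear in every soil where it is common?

Again, many templates must pass through one reaction. Trichoderma could be the overlooked parasite or the disfavoured message, while easier templates take its share. We would then call a well-colonised soil empty.

For fungi this is only a suspicion. In bacteria, however, long-read 16S-ITS-23S profiling can return nothing for a genus at around 10%, while detecting it in other samples. Neither depth nor those positives put a ceiling on a zero. Results differ among labs, and the fault might lie in amplification or in naming the reads.

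So check before expecting anything. Put a mock community with local Trichoderma strains through the whole workflow, and classify reads before length filtering. Test negative soils by targeted qPCR with different primers, including positives and blanks, and quote only that assay's validated limit.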